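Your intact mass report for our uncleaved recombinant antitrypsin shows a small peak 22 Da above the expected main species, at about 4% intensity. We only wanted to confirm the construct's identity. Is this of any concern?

No, this is of no concern. A peak 22 Da above the main species is almost certainly a sodium adduct, in which one sodium ion replaces a proton. It forms during electrospray from traces of salt in buffers or glassware, and 4% is entirely ordinary. With the main species at the expected mass, you have the identity confirmation you wanted and can use the protein without a repeat run.

- For your records, you could write, "The observed intact mass agreed with that calculated for the uncleaved construct, with a minor +22 Da peak attributed to a sodium adduct."
- If you ever want a cleaner spectrum for a figure, desalt more thoroughly with a longer wash on the reversed-phase trap, and use fresh MS-grade solvents and plastic sample vials.
- If the construct carries a substitution that changes the mass by only about 1 Da, as the Z variant does, rely on your plasmid sequencing for that detail, since routine intact mass won't reliably distinguish it.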